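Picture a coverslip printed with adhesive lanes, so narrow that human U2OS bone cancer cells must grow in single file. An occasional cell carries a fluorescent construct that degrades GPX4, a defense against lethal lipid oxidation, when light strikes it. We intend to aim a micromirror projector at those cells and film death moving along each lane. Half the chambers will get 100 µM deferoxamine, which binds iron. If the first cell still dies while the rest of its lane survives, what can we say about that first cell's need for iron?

Very little, until we try a second chelator. In HeLa cells, when light destroys GPX4, 100 µM deferoxamine curbs the spread and leaves the triggered cells to die. Yet 100 µM 2,2′-bipyridyl, which passes through membranes, saves both groups. If our lanes work that way, we would be dismissing iron in a cell that needs it to die. Labs don't all get the same answer here, so you test both compounds yourself.

First, dissolve bipyridyl in DMSO at 15.6 mg/mL. That's 100 mM, and you dilute it a thousandfold. Set up vehicle, 100 µM deferoxamine and 100 µM bipyridyl side by side, all at 0.1% DMSO, and give each a twin that stays dark. Try adding the compounds 30 to 60 minutes ahead, and leave them in.

Next, record which cells carry the construct. Do it before the projector comes on, because the fluorescent tag gets degraded too.

Then film, and plot percent death over time twice, once for triggered cells and once for neighbors. Compare areas under the curves within each group. Keeping them apart really matters, since a combined count makes rescued neighbors look like partial rescue of everybody.

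Now read the chambers. If a chelator kills in the dark, cut its dose or exposure. If neither protects, look for light damage or another kind of death, using the lipid antioxidant ferrostatin-1 and an illuminated construct without the degradation tag. If deferoxamine saves the triggered cells, stay with it.

And if only bipyridyl does? Make sure GPX4 still disappears with it present. Bipyridyl grabs other metals as well, so back it up with 3 to 5 µM ferrostatin-1. Try that before the light, because in the HeLa system late addition saves only neighbors. Once those controls hold, make bipyridyl your test for iron.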